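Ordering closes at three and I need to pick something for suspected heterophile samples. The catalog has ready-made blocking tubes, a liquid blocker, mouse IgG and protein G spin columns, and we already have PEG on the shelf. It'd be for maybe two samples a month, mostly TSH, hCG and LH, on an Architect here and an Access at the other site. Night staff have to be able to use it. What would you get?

Get the ready-made blocking tubes, in the smallest pack with the longest expiry. They need no preparation, which suits night staff and two samples a month. Typically you add 500 µL of serum, mix, leave for an hour at room temperature and run it beside an untreated aliquot, but check the insert.

I'd skip the others for now:

- Liquid blocker is better for small samples or adjusting the dose, but adds pipetting and a dilution correction.
- Mouse IgG mainly covers anti-mouse antibodies, and you'd have to establish the dose.
- Protein G is useful for stubborn IgG interference, but misses IgM and is a daytime job.

You already have two good backups. Sending the sample between the Architect and the Access is often the most informative check. PEG covers macro-TSH, which blocking tubes miss. Mix equal volumes of serum and 25% PEG 6000, stand for ten minutes, spin and double the result. Run a control serum too, since some real hormone precipitates.

Before going live, put five to ten ordinary sera, including low concentrations, through the tubes for each assay on both analyzers. Blockers can shift results themselves, and this gives you your limits for a meaningful change. Take care with Access LH, where tubes can falsely raise some samples severalfold while barely moving most, so a small check could miss it. The blocker's mouse antibodies probably react with the assay's anti-mouse particles, so check your other inserts for anti-mouse components too.

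For nights, I'd keep the instructions to these:

- For a doubtful Access LH, skip the tube and send untreated serum to the Architect.
- Otherwise, run treated and untreated aliquots together, and never report the treated number.
- Send the sample to the other site if it changes beyond your limit or still doesn't fit clinically, since no change doesn't exclude interference.
- Phone the clinician about any doubtful hCG, and ask for a urine test before anyone treats on it.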